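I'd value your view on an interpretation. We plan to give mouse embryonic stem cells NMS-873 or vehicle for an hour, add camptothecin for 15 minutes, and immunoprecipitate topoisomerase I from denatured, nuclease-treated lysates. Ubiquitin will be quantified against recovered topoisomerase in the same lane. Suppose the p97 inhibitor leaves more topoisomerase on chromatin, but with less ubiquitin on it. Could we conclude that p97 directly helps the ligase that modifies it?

A reviewer's first thought would be uneven pull-down, which your same-lane ratio already handles.

My hesitation is that you disable a cell-wide salvage process, wait, and then test one particular reaction. Anything that relies on the salvaged material can fail after that wait, without having any direct connection to the inhibited enzyme.

Here p97 helps to put ubiquitin back into circulation, and camptothecin creates an abrupt need for it. A perfectly competent ligase with too little ubiquitin would give your result, and you would be proposing a partnership that might not exist.

So that conclusion wouldn't follow. With the human repair protein DDB2, inhibiting p97 before UV can produce this very pairing of greater retention and weaker ubiquitylation. Proteasome inhibition can also suppress the modification, probably because either treatment uses up free ubiquitin before the damage occurs. Laboratories don't all agree, and you'll have to establish whether it applies to topoisomerase.

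Run vehicle, NMS-873 pretreatment, MG132 pretreatment, and NMS-873 added together with camptothecin. Give each a control without camptothecin, and set the unstimulated vehicle ratio to one. Blot for free ubiquitin at the moment of stimulation, and use sister dishes to test an unrelated induced substrate, such as XPC after UV. Simultaneous addition may preserve the response, although that is untested. If pretreatment lowers both free ubiquitin and XPC modification, report your result as consistent with general depletion, and leave out the claim about the ligase.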